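Hydroponic growers estimate what plants absorb by measuring what leaves the nutrient solution. I read that this can badly overstate manganese uptake, since much of the metal disappears without entering the plants, possibly by precipitation or microbial oxidation. Analysing the tissues avoids the error. My general note is that subtraction gives the size of a loss but never its destination.

Now for my own job.

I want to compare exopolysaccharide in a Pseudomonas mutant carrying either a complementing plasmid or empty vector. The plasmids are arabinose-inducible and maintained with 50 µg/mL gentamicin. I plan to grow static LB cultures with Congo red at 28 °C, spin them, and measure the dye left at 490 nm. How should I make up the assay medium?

My dye is the manganese and my cells are the plants, so where else could dye go? Gentamicin can precipitate Congo red, and the spin would collect that with the cells. I would overestimate binding, and might decide that the mutant still makes polysaccharide. A matching blank wouldn't reliably help, because cells may alter the precipitation.

I have one advantage over the growers, which is that I know the culprit and can remove it. I'll select in the overnights, pellet, and resuspend in antibiotic-free LB. Both strains will start at OD600 0.05 in LB with arabinose and 40 µg/mL Congo red. I'll incubate cell-free dye medium and dye-free cultures beside them, with no gentamicin in any of these tubes.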